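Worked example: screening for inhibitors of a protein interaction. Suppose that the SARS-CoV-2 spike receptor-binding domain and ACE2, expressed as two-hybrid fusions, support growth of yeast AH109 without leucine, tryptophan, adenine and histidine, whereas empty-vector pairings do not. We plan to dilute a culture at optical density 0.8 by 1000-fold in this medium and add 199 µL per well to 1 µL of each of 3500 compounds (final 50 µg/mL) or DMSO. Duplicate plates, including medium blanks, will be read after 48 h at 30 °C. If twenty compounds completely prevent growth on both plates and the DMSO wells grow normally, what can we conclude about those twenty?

Growth in this medium requires the two-hybrid interaction, but it also requires everything else a yeast cell needs to divide. The diluted culture starts at an optical density of about 0.0008 and needs roughly eight to ten doublings to become clearly turbid. A compound that kills the cells, or merely doubles their generation time, could leave a well looking blank at 48 hours.

Toxicity is easily common enough to explain the result. Twenty of 3500 is about 0.6%, a plausible antifungal hit rate at 50 µg/mL, which is roughly 100 to 200 µM for typical small molecules. Inhibitors of Gal4-driven transcription or of adenine or histidine synthesis would also score. Duplicate plates reproduce these effects, and normal DMSO wells only clear the solvent and growth conditions.

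The twenty can therefore be called only reproducible growth inhibitors of this strain in this medium. Most, and possibly all, are likely to be unrelated to spike binding ACE2. Retest them across doses in medium containing adenine and histidine but still lacking leucine and tryptophan, and against an unrelated pair such as p53 and T antigen under full selection. Compounds that spare both controls become candidates for confirmation in a direct binding assay with purified proteins.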